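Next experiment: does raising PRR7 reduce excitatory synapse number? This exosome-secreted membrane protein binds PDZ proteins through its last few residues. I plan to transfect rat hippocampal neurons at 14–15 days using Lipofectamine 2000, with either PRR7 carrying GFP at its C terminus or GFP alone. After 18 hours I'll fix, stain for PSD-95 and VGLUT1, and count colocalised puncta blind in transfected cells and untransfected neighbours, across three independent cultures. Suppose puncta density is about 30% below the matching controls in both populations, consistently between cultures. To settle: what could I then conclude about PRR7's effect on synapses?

Let's draw the construct first. PRR7 binds PDZ proteins through its last few residues, and a PDZ domain normally grips such a tail by its free terminal carboxylate. By attaching GFP there, we remove that free end. So we should expect the fusion to bind PSD-95 and similar scaffolds poorly, however bright it looks.

Could that change our reading of a 30% loss? It could, because we would be disabling a direct link to the very scaffold we are counting. Unanchored PRR7 might be sorted into exosomes in abnormal amounts, or compete with endogenous PRR7 for its other partners. Alternatively, synapse removal might not need the tail, and the fusion might faithfully mimic the native protein. All three could give reproducible losses, and GFP alone cannot separate them. The neighbours don't settle it either, since whatever reaches them comes from cells making the altered protein.

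We might also worry about transfection damage. Both groups receive Lipofectamine, so the reagent itself is an unlikely explanation for the difference. Toxicity from the fusion would have to spread to untransfected cells within 18 hours, which seems unlikely if transfection is sparse and dendrites look healthy.

We could therefore conclude that PRR7-GFP lowers the density of PSD-95/VGLUT1 puncta by about 30%, including in neighbours, which suggests an effect passing between cells. We couldn't yet conclude that raising normal PRR7 does this, or that exosomes carry the effect. Before starting, let's switch to untagged PRR7 with GFP expressed separately, which also gives us the same cell fill in both groups. If that reproduces the loss, we can say that raising PRR7 reduces excitatory synapse number. Adding a version lacking the last few residues would tell us whether PDZ binding matters.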